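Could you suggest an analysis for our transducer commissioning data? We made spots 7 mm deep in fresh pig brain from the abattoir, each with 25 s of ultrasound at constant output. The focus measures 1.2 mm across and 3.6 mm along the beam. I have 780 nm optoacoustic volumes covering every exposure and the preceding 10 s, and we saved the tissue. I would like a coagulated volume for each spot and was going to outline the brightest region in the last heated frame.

Base the outline on where the signal stopped climbing and fell with the power still on. Optoacoustic amplitude is proportional to the Grüneisen parameter, absorption and local light fluence. Warming increases the first, but coagulated brain scatters more, which probably reduces the light reaching the center. By your last frame, intact surroundings may have gained more than the lesion itself.

Process each spot this way.

1. Convert each voxel's signal S to (S − B)/B, with B its median over the 10 s baseline.
2. Remove voxels that decline as soon as heating starts, since they are probably limited-view artifacts. Retain any that climb before declining.
3. Average within shells of r = √(x² + y² + (z/h)²), centered on the focus with z along the beam. Your h is 3.6/1.2 = 3. Try a thickness of 0.25–0.5 mm, as resolution and noise permit.
4. Record the central trace's downturn as probable onset.
5. Fit A(1 − exp(−t/τ)) to each shell over the 25 s exposure alone, because cooling also produces a fall. Call a shell lesioned if it rose above noise, its rise was interrupted, and R² is below 0.95.
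6. Should you move to live animals and motion disturb the traces, instead flag shells whose minimum slope is below −5% per second.
7. Evaluate V = (4/3)πhr³ at both edges of the outermost lesioned shell and report that interval.

Check that unexposed tissue gives flat traces. Your spots lie within the 1–2 cm that light can reach, although nearby vessels may distort the ellipsoid. Treat the volumes as coarse and possibly one shell too small, and the onset times as unverified.

Other laboratories report mixed results, and coagulation can brighten other tissues or appear differently at other wavelengths. Section your saved samples to confirm that downturns match damage and to calibrate the cutoffs.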